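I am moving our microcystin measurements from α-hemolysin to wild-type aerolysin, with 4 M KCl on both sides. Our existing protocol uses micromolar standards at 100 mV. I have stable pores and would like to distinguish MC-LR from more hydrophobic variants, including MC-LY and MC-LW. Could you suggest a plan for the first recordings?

Your old loading is far too high for aerolysin, which traps these peptides efficiently, sometimes for hundreds of milliseconds. Surplus peptide changes the signal itself, giving blockades with two levels that frequently stay stuck.

Begin with roughly 50 nM MC-LR in cis and no more than 25 nM MC-LY or MC-LW. Run the whole panel at 160 mV so the hydrophobic variants clear sooner.

The exact overload thresholds are uncertain, so watch the raw current. Stepped or lasting blocks call for dilution and a voltage check. Occasional single-level events just need more recording time.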